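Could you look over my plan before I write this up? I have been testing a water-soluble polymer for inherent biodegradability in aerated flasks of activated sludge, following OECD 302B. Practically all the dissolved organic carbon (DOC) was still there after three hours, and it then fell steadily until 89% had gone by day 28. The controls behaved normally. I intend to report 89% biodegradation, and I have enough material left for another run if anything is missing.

Use that spare material. Fragments formed after the three-hour sample may stick to sludge or glass, so actual biodegradation could be far below 89%.

Repeat for 28 days in sealed, pressure-monitored bottles with CO₂ traps, ample oxygen and blanks. Use 100–500 mg/L sludge solids, at 2.5–4 mg per mg test carbon. Measure oxygen uptake and DOC in the same bottles, and calculate biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand. Base your claim on that figure. Meanwhile, report "89% DOC removal, with biodegradation not distinguished from sorption."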